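In fly embryos, the marker Eagle classically labels four neural stem cells per half-segment. The thorax has a fifth, sitting just where one of the four lies in the abdomen, so marker and position pick the wrong cell. A second stain separates them. A label that is exclusive in one place may be shared next door.

**Exercise**

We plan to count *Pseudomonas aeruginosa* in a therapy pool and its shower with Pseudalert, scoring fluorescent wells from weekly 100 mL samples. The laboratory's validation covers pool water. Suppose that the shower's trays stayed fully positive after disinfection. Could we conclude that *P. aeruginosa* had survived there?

**Solution**

One signal is identifying a species beyond where it was checked, and any unsurveyed resident sharing it will be counted. Fluorescence corresponds to Eagle, and the shower to the thorax. The count could be too high, discrediting a successful disinfection.

For Pseudalert here, that is only a suspicion. With Legiolert, the similar test for *Legionella pneumophila*, other bacteria can repeatedly saturate one outlet's trays while another point gives true positives. With either kit, keep every tray until randomly chosen positive wells, large and small, have been tested by species-specific PCR. If any fail, test the rest and recalculate from confirmed wells before reporting a concentration or judging the disinfection.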